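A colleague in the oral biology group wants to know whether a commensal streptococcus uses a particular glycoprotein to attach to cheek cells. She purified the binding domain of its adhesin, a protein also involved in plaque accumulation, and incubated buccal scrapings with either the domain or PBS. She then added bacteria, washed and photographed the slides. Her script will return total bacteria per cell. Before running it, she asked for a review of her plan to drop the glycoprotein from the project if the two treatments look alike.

Similar totals would not justify dropping it. A role in plaque accumulation raises the possibility that the adhesin binds other copies of itself. The added domain might then hide the glycoprotein while offering streptococci a new foothold, and her script would add the lost and gained attachment into one unremarkable number. Zinc encourages some adhesins to self-associate, but using plain PBS does not exclude the effect.

The most valuable change is a different blocker. She should obtain a domain from another adhesin that binds the same glycoprotein without aggregating the bacteria. Meanwhile, she can inspect her existing photographs for clusters that appear only after pretreatment.

For the repeat, she should use a strain without redundant adhesins and include an adhesin-negative derivative for background. Scrapings from at least three people should each be split four ways, receiving buffer, the new blocker, the original domain or a related domain that does not bind. A reasonable start is 6 µM of each protein for 40 minutes at room temperature, followed by a wash and an hour with bacteria at 37 °C.

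Someone unaware of the labels should score ten or more cells in every condition, recording both total bacteria and the proportion in clumps. Since streptococci grow in chains, the definition of a clump should exclude ordinary chains. Relative adherence for each person is 100 × treated mean / buffer mean.

A reduction with the new blocker, absent with the nonbinder, supports shared ligands, although it cannot identify one if that blocker binds several. An unchanged total with new clusters suggests bridging and leaves the glycoprotein in contention. If neither totals nor clustering change, she should verify the protein's activity and try a range of doses.

The evidence for bridging is slight and comes from another organism, so her domain may yet block normally. She can test the idea by immobilising it and asking whether it retains adhesin-positive bacteria while the negative strain washes off.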